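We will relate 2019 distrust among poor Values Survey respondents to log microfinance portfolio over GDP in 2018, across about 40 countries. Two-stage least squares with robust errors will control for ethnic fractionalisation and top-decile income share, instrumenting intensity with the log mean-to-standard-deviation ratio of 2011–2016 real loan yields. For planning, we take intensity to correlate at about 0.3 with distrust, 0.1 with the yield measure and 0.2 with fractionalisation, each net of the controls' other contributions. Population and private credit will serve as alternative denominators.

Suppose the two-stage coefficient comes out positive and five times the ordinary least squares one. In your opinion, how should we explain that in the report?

It would be tempting to say that measurement error or reverse causation pulled the ordinary estimate towards zero, but first consider how much information your instrument carries. With a partial correlation of 0.1 and about 36 residual degrees of freedom, the first-stage F implied by your planning figures is roughly 36 × 0.01/0.99, or 0.4. The usual minimum is 10, which would need a correlation near 0.47, or about a thousand countries.

The two-stage coefficient is the instrument's association with distrust divided by its association with intensity. Your denominator is 0.1 with a sampling error of roughly 0.16, so even its sign is uncertain. In standardised terms, five times the ordinary estimate is about 1.5, which requires a correlation of only 0.15 between the instrument and distrust. Chance readily produces that in 40 countries. Robust errors do not repair this, and the conventional interval will be unreliable.

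The same small denominator magnifies any direct link between yields and distrust. Real yield stability plausibly reflects inflation and institutional quality, and a direct contribution of about 0.12 would explain the entire gap. By comparison, attenuation alone would require about 80% of the residual variation in intensity to be noise. Changing to population or private credit is unlikely to help, since you keep the same instrument and portfolio data.

I would report the fivefold gap as most likely an artefact of a very weak instrument, and give it no economic interpretation. Show the actual first stage, its robust F, the reduced form and an Anderson–Rubin confidence set, which will probably be unbounded. You could write: "The instrument predicts microfinance intensity too weakly to identify a causal effect, and the larger two-stage estimate is not evidence that least squares understates it." Present the ordinary estimate as an imprecise conditional association.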